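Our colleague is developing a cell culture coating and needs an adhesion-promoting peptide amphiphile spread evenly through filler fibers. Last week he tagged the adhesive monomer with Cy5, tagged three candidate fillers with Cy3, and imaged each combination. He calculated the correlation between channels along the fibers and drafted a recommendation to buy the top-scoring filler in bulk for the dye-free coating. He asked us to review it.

Correlation along co-assembled fibers can depend on which monomer carries which dye, in both its average and its spread. Light labeling away from the β-sheet region is no guarantee, and a uniform scheme need not affect fillers equally. These monomers' sensitivity is unknown, so he should also image every combination with the colors exchanged. Reordered fillers, or shifts comparable to their differences, disqualify the image ranking. The purchase should rest on unlabeled blends showing both non-additive circular dichroism and converging hydrogen/deuterium exchange kinetics for the two monomers.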